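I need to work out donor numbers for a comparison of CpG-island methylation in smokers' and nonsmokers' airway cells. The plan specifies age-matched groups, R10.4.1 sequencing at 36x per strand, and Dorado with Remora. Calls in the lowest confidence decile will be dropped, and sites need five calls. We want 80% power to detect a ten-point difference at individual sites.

Before I multiply depth by 0.9, I should ask whether a rejection rule spreads its losses evenly. It won't if some real cases consistently lack what it demands. Peptide searches do this when they allow only two uncut sites: the long fragments of a hurried digest are excluded wholesale.

My equivalent is probably a set of CpGs that are hard to call in almost any read. They seem to be mostly unmethylated, which is where we'd look for gains. A calculation from mean depth would promise power at sites yielding little or no data, and extra donors might not help.

Dropping 10% of calls can leave roughly 10% of island sites under five at this depth, so that's my placeholder until we have a pilot. In the pilot I'll fix the threshold across the genome, log total and passing calls per site, and count filter dropout by context, apart from low coverage. Donor numbers will then come from between-person variation and the observed distribution of passing calls in our target islands.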